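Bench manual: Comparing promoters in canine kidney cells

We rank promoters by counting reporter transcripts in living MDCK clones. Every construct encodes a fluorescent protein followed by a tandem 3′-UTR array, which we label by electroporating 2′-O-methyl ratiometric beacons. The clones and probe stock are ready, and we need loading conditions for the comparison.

1. Test 0.05-5 µM against coding-region single-molecule FISH at 5 hours, because the fraction of FISH spots detected plateaus.
2. Compare mRNA (quantitative RT-PCR) and protein (flow cytometry) with probe-free electroporated controls at readout and 24 hours. Generous loading can raise both, which FISH agreement cannot reveal.
3. Choose the lowest plateau dose that changes neither, trying 0.4-0.8 µM first, since increases can begin around 1.6 µM.
4. Verify each clone, because these thresholds are tentative and unequal susceptibility could reorder your promoters.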